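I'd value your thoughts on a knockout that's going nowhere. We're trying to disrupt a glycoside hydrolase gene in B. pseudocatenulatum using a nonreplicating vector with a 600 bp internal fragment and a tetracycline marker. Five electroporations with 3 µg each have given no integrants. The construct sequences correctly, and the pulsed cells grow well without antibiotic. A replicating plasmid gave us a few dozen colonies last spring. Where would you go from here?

Your transformation efficiency is almost certainly too low. Single crossovers are orders of magnitude rarer than plasmid uptake, so if a replicating vector gives a few dozen colonies, zero integrants is expected. I'd pause the knockout and optimize with the replicating plasmid until you reach around 10^5 colonies per µg.

1. Tackle restriction first, since it's the likeliest barrier. Reisolate the shuttle plasmid from one of last spring's transformants and compare it with an equal amount prepared from E. coli. A large jump points to restriction. Use a transformant of this exact strain, since another strain's methylation may give no protection or even lower the yield. In parallel, try DNA from dam/dcm negative E. coli, and if it beats your usual prep, make the knockout vector there too.

2. If restriction is confirmed, identify the methylated motifs by PacBio or nanopore sequencing and check REBASE. Then either remove those sites from your vector or prepare it in E. coli expressing your strain's methyltransferases.

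3. If DNA source makes little difference, work on the cells. Harvest at OD600 0.4 to 0.6, wash in ice-cold sucrose citrate buffer, and try 2 to 2.5 kV, 25 µF and 200 ohms in a 2 mm cuvette. Recover anaerobically for three hours in warm, prereduced medium.

4. Lengthen the homology to about 1 kb if the gene allows. Keep the fragment internal and make sure the resulting truncation loses essential catalytic residues.

5. Check selection, because a single integrated marker may fail at a concentration that suits a multicopy plasmid. Use the lowest tetracycline level that reliably suppresses the parent, and supply a sugar whose use doesn't depend on your enzyme.

When you retry, include the replicating control, plate the entire recovery, incubate for up to five days, and confirm both junctions by PCR.

If efficiency stays low, switch to a temperature-sensitive replicon. You then need only one transformant, which you can expand before selecting integrants at the restrictive temperature. A plasmid-borne CRISPR base editor introducing an early stop codon is another good fallback.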